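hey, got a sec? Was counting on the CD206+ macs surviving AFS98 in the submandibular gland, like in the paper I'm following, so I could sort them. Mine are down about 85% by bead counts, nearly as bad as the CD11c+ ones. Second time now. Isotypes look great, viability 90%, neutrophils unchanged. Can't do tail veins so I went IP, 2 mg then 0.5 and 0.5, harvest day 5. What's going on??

My best bet is that the antibody is working and your CD206+ cells are simply sensitive to this regimen. Their survival in this gland varies between labs. They can be relatively spared by lighter IV dosing, but a hefty 3 mg IP course can knock down both subsets. Whether dose, route or something else makes the difference is unknown, so you'll need to check in your own mice.

Compare the paper's dose, harvest day, age, sex and gating with yours, and check whether "surviving" meant absolute counts or percentages. A subset can look spared by frequency while mostly disappearing, and a later harvest could reflect repopulation.

The other possibility is that the cells are there but have lost CD206 or aren't being released by digestion. Look at total CD64+ F4/80+ bead counts in your existing files. If those are down about 85% too, with no buildup of CD206 negative cells, it's probably real loss. The total mostly reflects CD11c+ cells, though, so back that up with FOLR2 or CD163 and F4/80 on sections.

Next, I'd pilot your regimen against 0.25 mg daily for three days (retro-orbital IV if approved, otherwise IP), a single 0.5 mg dose and isotype, three mice each, harvesting on days 3 and 5 if you can. Pick whichever best separates the subsets by counts per gland, and ask the authors for theirs.

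If nothing spares them, pool about seven times as many treated mice as controls or use a low input prep, bearing in mind that you're sorting selected survivors whose gene expression may be altered. If you just need normal CD206+ cells, sort them from untreated glands.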